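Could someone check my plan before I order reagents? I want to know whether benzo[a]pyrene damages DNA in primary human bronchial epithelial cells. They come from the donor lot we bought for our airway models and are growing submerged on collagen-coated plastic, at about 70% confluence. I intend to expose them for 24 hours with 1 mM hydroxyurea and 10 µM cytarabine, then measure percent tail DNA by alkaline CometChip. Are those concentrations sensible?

**Best answer:** Yes, use them. That recipe becomes a problem in bronchial cultures differentiated at the air-liquid interface, where it raises damage in vehicle controls and leaves less room for a response. There you would titrate downward, around 0.25 mM hydroxyurea and 2.5 µM cytarabine. Your cells are a submerged monolayer, which tolerates the usual amounts. Go ahead with 1 mM and 10 µM to hold excision repair intermediates open as measurable breaks. As usual, run benzo[a]pyrene with and without inhibitors, and compare each arm with its own vehicle control.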